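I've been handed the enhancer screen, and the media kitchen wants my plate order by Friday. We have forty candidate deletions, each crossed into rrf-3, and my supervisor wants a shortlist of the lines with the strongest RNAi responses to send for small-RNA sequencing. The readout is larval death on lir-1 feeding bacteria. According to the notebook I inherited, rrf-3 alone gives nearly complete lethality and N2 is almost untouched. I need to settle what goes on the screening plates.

Most people would start with 100%, 50%, 25% and 10% RNAi bacteria and look for half-maximal killing. But N2 hardly responds, so rrf-3 may be only just over the lethal threshold. Even the first halving could remove the phenotype. If I screened at 25%, real enhancers might look healthy and never reach the shortlist.

I'll order pilot plates first and test rrf-3 on 100%, 85%, 75%, 67% and 50% lir-1 culture, topped up with density-matched vector. I want the strongest mixture that leaves about 5–20% dead, since hits can only show up as increases. If killing collapses between two mixtures, I'll try one between them. The case for such a steep drop is thin and comes from another clone, so I'll extend downward if 50% still kills most larvae.

Then I'll run each double beside both its singles on one plate batch at 20°C, with vector-only controls. A line goes for sequencing only if it exceeds both singles and does so again with a second weak clone.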